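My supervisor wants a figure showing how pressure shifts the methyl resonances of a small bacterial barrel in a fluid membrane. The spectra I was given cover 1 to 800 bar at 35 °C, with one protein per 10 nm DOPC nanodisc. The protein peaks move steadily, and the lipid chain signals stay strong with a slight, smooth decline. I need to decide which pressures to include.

Ordinarily I would consult the pure lipid's phase diagram, whose weakness is that it ignores the embedded protein. In small DMPC discs, a barrel can delay gelation by around 600 bar, which matters when the experiment approaches a transition. These discs are DOPC, though, which melts near −17 °C. We are about 50 °C above that, and 800 bar comes nowhere near closing the gap. There is no gelation here to delay, consistent with the strong lipid signals. I will label the whole series fluid and plot every point.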